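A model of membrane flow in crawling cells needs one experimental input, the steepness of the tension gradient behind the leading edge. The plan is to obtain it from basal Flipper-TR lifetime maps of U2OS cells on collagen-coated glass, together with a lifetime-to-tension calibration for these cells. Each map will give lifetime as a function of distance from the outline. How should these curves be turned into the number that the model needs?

Write the lifetime at inward distance x as

τ(x) = τ₀ + R(x) + G(x),

where τ₀ is the interior baseline, R is a narrow rim and G is the protrusion-linked gradient.

R needs its own term because U2OS cells on glass show a 1–2 µm high-lifetime rim even at retracting edges. It probably comes from upward-curving, higher-lifetime membrane within the optical slice. G declines roughly linearly over a length L of about 10 µm, so G(x) ≈ A(1 − x/L).

Edge minus centre then equals R(0) + A. Dividing by L overstates the steepness by R(0)/L, and the predicted flow inherits that error. Beyond the rim, however, R is approximately zero, leaving dτ/dx ≈ −A/L.

To measure this, image every 10 min and profile at least 10 µm inward from edges protruding or retracting faster than 0.2 µm/min. Repeat in cells still spread after 30 min in 1 µM latrunculin A. Fit from 2 to 10 µm, sacrificing any real signal further out. If the slope distinguishes protruding edges and disappears on arrest, convert it with your calibration and give that value to the model.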